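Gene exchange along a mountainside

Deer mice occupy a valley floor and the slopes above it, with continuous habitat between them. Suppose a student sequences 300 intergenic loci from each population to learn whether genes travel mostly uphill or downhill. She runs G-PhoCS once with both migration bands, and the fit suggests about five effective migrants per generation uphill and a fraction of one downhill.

Report such a result as high gene flow with no established direction or precise size. When Nm (the scaled migration rate times the recipient's θ, divided by four) exceeds roughly 1 either way, both estimates can shift between runs, and uphill may become downhill. Near-panmixia probably leaves too little directional signal, however narrow one chain's intervals are. A stronger claim must pass two tests. At least three independently seeded chains must agree, and repeated analyses of data simulated to resemble these mice must recover one-way migration while leaving symmetric migration symmetric.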